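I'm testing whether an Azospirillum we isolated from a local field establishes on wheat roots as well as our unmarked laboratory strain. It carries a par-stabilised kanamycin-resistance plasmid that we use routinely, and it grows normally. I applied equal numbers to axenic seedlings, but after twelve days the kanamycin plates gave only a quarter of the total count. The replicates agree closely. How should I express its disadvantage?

First establish that it has one. An equal competitor would give those counts if half its cells had lost the plasmid, and neither par genes nor normal growth excludes that. Inoculate wheat with the marked isolate alone, harvest at twelve days, plate without kanamycin, and patch 100 or more colonies onto it. If nearly all grow, trust the decline. If not, fingerprint sensitive colonies from the mixed roots and return those matching your isolate to its tally. Patching the mixture alone cannot help, because plasmid-free cells and competitors are both sensitive.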